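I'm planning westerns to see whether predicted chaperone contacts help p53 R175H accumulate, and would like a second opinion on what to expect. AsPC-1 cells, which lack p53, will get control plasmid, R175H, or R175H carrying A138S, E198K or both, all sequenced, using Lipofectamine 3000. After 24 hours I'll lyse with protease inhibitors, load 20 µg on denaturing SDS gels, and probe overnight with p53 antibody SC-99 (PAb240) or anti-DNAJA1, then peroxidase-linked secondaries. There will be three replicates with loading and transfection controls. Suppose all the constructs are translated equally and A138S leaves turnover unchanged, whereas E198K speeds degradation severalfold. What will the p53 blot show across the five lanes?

With equal translation, your band intensities depend on how much p53 survives, reaches the membrane and binds antibody. AsPC-1 contributes no full-length p53, so the signal at about 53 kDa should come from your plasmids.

The first question is whether 24 hours allows a turnover difference to show. If R175H is long-lived, it will still be accumulating while E198K approaches its plateau. As a rough illustration, half-lives of 12 and 3 hours over 18 hours of expression give a difference of about 2.6-fold, compared with fourfold at steady state. The contrast would vanish only if both proteins lasted much longer than the experiment, or overexpression overwhelmed degradation. Given the faster turnover you specify, some compression is more likely than concealment.

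At lysis, misfolded p53 could be left in a discarded pellet. To distort the pattern, the substitutions would have to change that fraction substantially relative to R175H, which is already unfolded. Nothing here particularly suggests this, and lysis in SDS would largely avoid it.

At detection, A138S could look falsely depleted if it prevented antibody binding. However, PAb240 recognises a short linear sequence at about residues 213 to 217. Position 138 is far away, and positions 175 and 198 also lie outside it. The antibody's preference for mutant conformations applies to native protein, where this sequence is normally buried. SDS denaturation exposes it in every construct, so binding should be comparable.

You should see no p53 band in the control lane, a strong band for R175H, and a similarly strong band for R175H/A138S. R175H/E198K should be clearly weaker, roughly a half to a quarter of R175H, and the construct carrying both substitutions should be about as weak, assuming they act independently. All four bands should run near 53 kDa. Use an unsaturated exposure so that the reduction remains visible.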